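A hasty reader of next-day colour measurements would conclude that excess lysine hydrochloride costs nothing when quenching the cross-linker glutaraldehyde. High doses do reach the same endpoint, but colour develops more slowly than at intermediate doses, probably owing to added salt.

A poor harvest of nuclei from frozen shrimp digestive gland also misleads. It suggests too little detergent, when thawing has already freed the nuclei and detergent is probably destroying them. Both procedures can be overdone without the obvious readout saying so.

Worked case.

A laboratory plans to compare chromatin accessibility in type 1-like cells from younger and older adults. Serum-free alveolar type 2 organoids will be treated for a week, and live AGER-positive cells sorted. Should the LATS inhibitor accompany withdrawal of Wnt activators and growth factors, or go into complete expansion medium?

The first option stacks two treatments, and its strong marker staining is as falsely reassuring as the final colour. By an unknown mechanism, it can yield unhealthy organoids that resist separation. As with the nuclei, a poor harvest would invite rougher treatment, and the profiles might represent damaged survivors.

Choose complete medium, in which LATS inhibition induces AGER while growth continues. Begin with 10 µM TRULI for seven days, feeding every two to three. Digestion may still need thirty minutes in TrypLE, so inspect every four and stop when most cells are single. Validate AGER sorting against intact stained organoids, and describe the cells recovered from this mixed culture as largely transitional.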